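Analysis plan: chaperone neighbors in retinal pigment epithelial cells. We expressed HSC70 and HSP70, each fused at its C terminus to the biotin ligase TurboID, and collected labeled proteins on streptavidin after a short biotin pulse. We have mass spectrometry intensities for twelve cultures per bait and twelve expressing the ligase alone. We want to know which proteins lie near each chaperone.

Analyze the existing samples by ordinary enrichment against the ligase-only control. Rebuilding would be called for if these baits trapped partners through fused wild-type ubiquitin. That design can erase nearly all HSC70 hits while sparing HSP70, probably because chains built on lysine 48 trigger degradation, so it needs K48R ubiquitin. Our baits label their neighbors with biotin and carry no fused ubiquitin, so the concern does not apply. We will normalize intensities, test each bait against the control at a 5% false discovery rate, and compare their enrichments.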